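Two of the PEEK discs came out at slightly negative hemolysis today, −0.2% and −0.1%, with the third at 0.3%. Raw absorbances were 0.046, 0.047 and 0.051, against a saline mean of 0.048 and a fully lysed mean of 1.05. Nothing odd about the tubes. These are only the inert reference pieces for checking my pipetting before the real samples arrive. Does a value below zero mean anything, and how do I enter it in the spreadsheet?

Nothing is wrong. A slightly negative value just means that the tube read a little below the saline mean by chance. On your scale, 0.001 absorbance is about 0.1% hemolysis, so these differences are ordinary reader and pipetting noise. An inert material should scatter on both sides of zero, as your PEEK does.

For the spreadsheet:

1. Keep the raw absorbances, including the individual control readings, so that you can recalculate later.
2. Calculate each value as 100 × (sample − saline mean) / (lysed mean − saline mean), which is the calculation your figures match.
3. Enter −0.2, −0.1 and 0.3 as they are. Changing negatives to zero would bias the average upwards.
4. Report the mean and standard deviation as 0.0 ± 0.3% (n = 3), or in words as no detectable hemolysis.

A negative result would only deserve a look if all the replicates sat well below the spread of your saline tubes, which could mean a high saline control or a material binding hemoglobin.

Since you are checking your pipetting, also glance at the agreement between the fully lysed replicates, because nearly colourless tubes hardly show volume errors. If those agree within about 5%, you are ready for the real samples.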